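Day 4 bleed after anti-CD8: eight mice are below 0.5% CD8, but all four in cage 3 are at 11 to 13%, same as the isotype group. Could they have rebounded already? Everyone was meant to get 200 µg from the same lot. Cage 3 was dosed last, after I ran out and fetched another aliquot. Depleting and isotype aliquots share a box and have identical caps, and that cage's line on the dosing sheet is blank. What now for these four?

They almost certainly got isotype or missed the dose. Rebound after 200 µg usually takes weeks, and a whole cage at control levels points to that second aliquot. An inactive aliquot is less likely, and the other eight show the lot works.

- Look for the used tube, count the remaining aliquots and check the cage card against the sample labels. Record the dose as unverified rather than filling in the blank.
- If the protocol and timing allow, give 200 µg intraperitoneally from a verified tube now and bleed in 24 to 48 hours. Stain with a noncompeting clone, such as anti-CD8β after an anti-CD8α depletion, and check that CD3-positive, CD4-negative cells fall too.
- If challenge or treatment hasn't started, delay it until depletion is confirmed, ideally with matched controls, and keep the four.
- If it has started and early depletion matters, exclude them from the primary comparison and report why. You can follow them separately as a late-depletion group, but don't move them into the isotype arm.

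Make that decision before seeing outcomes. Eight depleted mice may be enough, and otherwise I'd add replacements with concurrent controls. Before the next dose, separate the antibodies into different boxes with colored caps, and log each cage as you inject it.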